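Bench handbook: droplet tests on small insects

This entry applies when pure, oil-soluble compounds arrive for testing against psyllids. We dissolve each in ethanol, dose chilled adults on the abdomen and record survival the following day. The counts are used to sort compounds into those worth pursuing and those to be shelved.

1. Make the vehicle 0.01% (v/v) Tween-80 in ethanol, because fully dissolved compounds can appear inactive by contact without surfactant.
2. Use it for every dilution and control, so that only the dose varies.
3. Confirm that control mortality stays below 10%, since tolerance may differ between species.
4. Before changing solvent or raising doses, compare matched doses with and without Tween, each with its own control. Activity only with Tween identifies a formulation problem.
5. Record the vehicle with each result, because potency can shift over tenfold, although evidence across compounds is limited.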